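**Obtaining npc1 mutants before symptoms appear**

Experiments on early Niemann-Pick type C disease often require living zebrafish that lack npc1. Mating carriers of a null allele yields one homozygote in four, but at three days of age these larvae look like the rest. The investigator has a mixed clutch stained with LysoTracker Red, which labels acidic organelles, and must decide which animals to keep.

Mutants are recognized by how long they hold the dye. Immediate inspection is unreliable because normal larvae begin nearly as bright.

The rinsed clutch is therefore left in dye-free water for about two hours, in darkness at 28.5°C. During this time, normal olfactory placodes fade and mutant placodes remain fluorescent. Once stained wild-type controls have dimmed, the larvae with bright placodes are selected. Rinsing alone does not produce this contrast.

Because the supporting evidence is sparse, each laboratory should confirm the separation by genotyping samples of selected and rejected larvae.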